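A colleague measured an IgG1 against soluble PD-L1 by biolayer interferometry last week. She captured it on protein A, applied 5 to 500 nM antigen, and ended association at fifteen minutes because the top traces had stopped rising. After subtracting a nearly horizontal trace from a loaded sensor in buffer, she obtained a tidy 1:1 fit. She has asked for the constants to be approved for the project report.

Hold the constants until a prolonged exposure at 500 nM and a covalent comparison support them. Stopping when the traces flattened removed the chance to see them fall. For some antibodies, engaging antigen speeds escape from protein A, and that loss can temporarily balance the gain from binding. Her horizontal reference contains no complexes and cannot measure it. The fit could therefore look tidy despite low amplitudes and probably exaggerated observed rates.

She should follow matched antibody loads for up to two hours in PD-L1, buffer, and an irrelevant protein, adding a control antibody in PD-L1. Induced release is indicated if her antibody's raw signal descends faster than the reference only in PD-L1, with the control antibody unaffected. It need not descend below the reference.

She should then repeat the series with the antibody bonded to amine-reactive sensors. Matching shapes and constants would support her original analysis. If release appears, she should report the covalent values. Good behavior from another IgG1 is no substitute, because the effect varies between pairs.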